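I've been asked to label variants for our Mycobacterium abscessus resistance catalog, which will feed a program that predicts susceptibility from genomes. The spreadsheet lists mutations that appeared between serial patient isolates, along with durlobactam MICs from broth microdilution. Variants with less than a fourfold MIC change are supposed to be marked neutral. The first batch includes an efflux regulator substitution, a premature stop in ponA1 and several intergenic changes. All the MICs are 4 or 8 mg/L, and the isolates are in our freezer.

The stop in *ponA1* stands out, because the only phenotype beside it comes from broth. Laboratory strains without this penicillin-binding protein can be over sixteen times more resistant to durlobactam on agar, yet stay within one dilution of their parent in liquid. If I mark it neutral, the program could learn to call resistant isolates susceptible.

I'll label it "suspected resistance, agar result pending." The other variants stay unresolved too, since broth can also conceal resistance when *ponA1* is intact.

Next I'll thaw each pair and a susceptible reference. I need 48-well plates of 7H10 with no-drug controls and a doubling series from 1 to at least 128 mg/L. Every well gets 15 µL at OD600 0.05, followed by five days at 37 °C, once I've validated our conditions and endpoint. I'll take the lowest concentration with no visible growth and calculate later MIC over earlier MIC. An independently repeated ratio of four or above earns the pair a reduced-susceptibility label.

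I must check relatedness and accompanying mutations before crediting any single variant. The PonA1 evidence covers just one strain background, so I'll record the assay format with every entry and make no claims about treatment outcomes.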